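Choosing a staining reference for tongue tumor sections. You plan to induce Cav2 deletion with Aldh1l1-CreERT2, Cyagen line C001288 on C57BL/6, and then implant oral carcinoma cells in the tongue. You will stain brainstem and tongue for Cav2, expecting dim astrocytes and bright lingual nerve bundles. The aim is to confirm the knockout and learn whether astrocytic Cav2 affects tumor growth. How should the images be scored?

It is customary to use a peripheral nerve as the unaffected control for an astrocyte knockout, but this driver can lower Cav2 in tongue nerves too. Normalizing to them can understate the deletion, and assuming they are spared can credit a tumor phenotype to the wrong cells.

Recombination in Schwann cells is the likely cause, since Aldh1l1 colocalizes with S100 in tongue tumor tissue. Smaller tumors or sparser nerves following deletion in other glia could also contribute. In either case, treat the nerves as affected.

1. Give Cre-negative floxed littermates the same tamoxifen treatment as the Cre-positive mice, and use them as your reference.

2. Co-stain to see which cells contain Cav2. Glial deletion does not directly remove vascular or axonal signal, so expect a drop without counting on a blank nerve.

3. For rough planning, estimate the remaining fraction as 1 − f × r × (1 − 2^(−t/h)). Here f is the Schwann cell share of signal, r is the fraction of those cells losing both alleles, t is time since deletion and h is protein half-life. This assumes constant axonal signal, which a tumor can change.

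4. Outline nerves with an independent marker. Finding them by Cav2 would exclude the bundles that lost the most.

5. Compare background-subtracted intensity within the glial area, using one average per mouse.

6. If your claim depends on Schwann cell targeting, stain tumor-free tongue from both induced genotypes for Cav2, a Schwann cell marker and an axonal marker. Loss confined to Schwann cells means you should treat them as targeted. If staining is unchanged or axonal signal also falls, confirm induction in brain and run deleted-allele PCR on nerve.

Attribute any growth difference to Aldh1l1-expressing cells as a group, which includes liver as well as glia. Try a more selective driver or a local manipulation before crediting astrocytes.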